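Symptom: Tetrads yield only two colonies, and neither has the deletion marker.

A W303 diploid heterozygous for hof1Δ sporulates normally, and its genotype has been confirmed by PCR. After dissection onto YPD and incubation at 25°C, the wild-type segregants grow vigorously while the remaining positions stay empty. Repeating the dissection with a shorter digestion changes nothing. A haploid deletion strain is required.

Likely cause: Rich medium is lethal to these spores at 25°C, although most can form colonies on synthetic glucose medium at that temperature. Cooling the YPD further saves only some.

Remedy: Dissect again, directly onto fully supplemented, nonselective synthetic glucose agar. Hold it at 25°C or just below, and look for small colonies after four to seven days. Mutant colonies divided by wild-type colonies should approach one. Keep the segregants on synthetic medium at that temperature for every later step, including marker scoring, since returning them to YPD makes them sick.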